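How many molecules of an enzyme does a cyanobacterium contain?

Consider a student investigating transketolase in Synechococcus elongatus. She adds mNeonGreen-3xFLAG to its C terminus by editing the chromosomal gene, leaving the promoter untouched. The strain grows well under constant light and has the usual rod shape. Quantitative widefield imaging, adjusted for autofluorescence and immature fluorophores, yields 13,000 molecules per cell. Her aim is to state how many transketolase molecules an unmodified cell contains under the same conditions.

Double the count, and give about 26,000 molecules as a provisional wild-type estimate. In this species, a protein bearing this C-terminal tag should be expected at roughly half its usual abundance. Neither an intact promoter nor a role in the Calvin cycle prevents the decline. The student's 13,000 may be a perfectly accurate count of a depleted protein, in which case better microscopy would return the same number.

The full procedure begins with the strain. It should be completely segregated and free of its selection cassette, because cassette-bearing strains tend to be brighter, particularly for scarce proteins. The count is then converted using

wild-type copies = tagged copies / r,

where r is the fraction of normal abundance that remains after tagging. Setting r ≈ 0.5 produces the doubling. This value has not been established across the proteome, and the suggested cause, degradation of the fusion, is unproven. An individual protein may be affected more strongly or not at all.

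Exact work therefore requires measuring r. Tagged and wild-type cultures are grown at the same time under matched conditions, in about four replicates each, and their whole-cell lysates are compared by mass spectrometry of native peptides common to both forms. For a large collection, several unrelated proteins are tested, and one factor is adopted only if they agree. Signals are normalized to the bulk proteome. Binding partners deserve inspection but make poor loading controls, because a whole complex can decline while keeping its stoichiometry, possibly altering flux.

Two checks complete the estimate. A western blot reveals any free fluorophore that would exaggerate the count. Independent absolute measurements from similarly grown untagged cells test the scale, provided that ratios are compared, since a uniform loss leaves correlation intact.

The default excludes Sec-exported proteins and fusions that mislocalize, change morphology or resist segregation. Other hosts, tags and termini require fresh ratios, whereas broad abundance rankings require no correction.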